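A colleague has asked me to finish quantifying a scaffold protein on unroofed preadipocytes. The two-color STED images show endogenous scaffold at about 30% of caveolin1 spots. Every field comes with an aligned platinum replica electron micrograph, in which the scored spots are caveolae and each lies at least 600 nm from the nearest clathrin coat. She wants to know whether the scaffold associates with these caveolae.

Overlap in images like these arises whenever two labels lie closer than the microscope can separate, whether they share a structure or occupy adjoining ones. That causes trouble when caveolae abut clathrin coats, because protein on a coat's rim then appears caveolar and survives a randomization test.

The effect reaches only about 100–150 nm from the coat, however. Here the replicas put every scored caveola at least 600 nm away. Clathrin-bound protein cannot supply this signal, and a third stain would add nothing to her question.

I will go ahead with the ordinary two-color analysis. I will count caveolae with above-background scaffold within about 75 nm of the center, divide by the total, and compare with positions randomized within the same membrane regions. Next I will average about 100 aligned caveolae for radial profiles, also viewing individual positives because the empty ones weaken the mean.

If the signal follows caveolae and exceeds chance, I will report association with a subset of them in these fixed bottom membranes.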